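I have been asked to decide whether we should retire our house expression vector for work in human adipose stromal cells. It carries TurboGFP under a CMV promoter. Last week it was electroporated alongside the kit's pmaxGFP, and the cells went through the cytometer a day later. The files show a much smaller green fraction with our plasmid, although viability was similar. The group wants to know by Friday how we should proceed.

First I need to put our exact TurboGFP insert, including its translation start context, into the pmaxGFP backbone. The two GFPs are close relatives, but swapping the kit's aggregating version for TurboGFP lowers both brightness and percent positive. Dim cells sink into autofluorescence, so our vector could look worse with identical delivery. Aggregation is only a plausible explanation, and the evidence is limited, so I will measure the effect in our cells.

I will transfect equimolar amounts of our vector (A), the recloned kit backbone (B) and the original pmaxGFP (C), plus a nonfluorescent plasmid for gating. I will repeat this on separate days and take ratios within each day, for both percentage and intensity.

A/B gives the vector effect, and B/C gives the reporter effect. Last week's A/C is their product. If A matches B and both trail C, the insert explains the gap and our backbone stays. If A trails B, I will test the promoter and intron first. Any claim about delivery would need a separate uptake measurement.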